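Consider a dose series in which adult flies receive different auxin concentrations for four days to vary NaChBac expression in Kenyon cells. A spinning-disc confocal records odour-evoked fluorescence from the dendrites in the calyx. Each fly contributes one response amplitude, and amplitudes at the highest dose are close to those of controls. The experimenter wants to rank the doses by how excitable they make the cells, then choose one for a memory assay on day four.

Start with the sources of the signal. As a rough description,

ΔF/F ≈ aR + bP,

where R is spike rate, P is slow depolarisation, and a and b describe the local calcium signal produced by each. Fluorescence ranks firing reliably when a is constant and bP is negligible.

Days of NaChBac expression can break both conditions. The channel adds long plateaus, and local compensation probably raises the coefficients in dendrites and axons. That mechanism is inferred, but it shows how ΔF/F can be normal with R near zero. One amplitude cannot separate these unknowns, so R must be measured directly, against a known input, on day four.

1. To fix the input, record whole-cell from somata in vivo, using about ten cells per dose and matching auxin-fed controls without the channel. From about −60 mV, apply one-second currents of −40 to +100 pA in 10 pA increments, adjusted to make controls fire dependably.
2. To separate R from P, count only fast, narrow spikes, verifying these small events visually. Log plateaus beyond 100 ms separately.
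3. Compare rate-current curves, maximum rates and input resistances. A higher curve means excitation. A lower one means suppression, with leak an unlikely explanation if resistance is unchanged.
4. To verify the channel, clamp at −100 mV and step to voltages up to +30 mV. After a 50 ms moving median, subtract the final 100 ms current and find the inward peak within the first 100 ms. Repeat the analysis omitting recordings under 0.8 GΩ, which can conceal it.
5. For corroboration or as a substitute, average odour-evoked ΔF/F over all somata without selecting responders. Somatic calcium stays low when dendritic calcium rebounds.

Excitation at low expression is only a modelling prediction, which this series can test. If no dose increases firing, select and validate a different manipulation.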